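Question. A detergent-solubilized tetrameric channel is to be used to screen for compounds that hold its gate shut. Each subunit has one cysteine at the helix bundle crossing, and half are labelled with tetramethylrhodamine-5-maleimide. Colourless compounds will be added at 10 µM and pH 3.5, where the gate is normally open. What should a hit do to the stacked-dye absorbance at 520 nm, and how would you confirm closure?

Model answer. The transition both gathers the reporters and restricts their movement. When a signal requires partners to adopt a specific pose, these changes can oppose each other, so bringing them closer may weaken it.

Here the pose is a face-to-face stack, which the rigid closed bundle probably denies to dyes with so little linker. A hit should therefore be expected to lower the band, although this trend is established for only one site. Selecting for increased absorbance could miss every true closer.

Because the band need not track distance, calibrate it empirically with known open and closed samples. Confirm closure by homo-FRET: nearby identical dyes exchange energy, so a hit should lower anisotropy. Check that the compound leaves anisotropy nearly unchanged at 0.05–0.1 dye per subunit, and that mean lifetimes match at both labelling levels, with and without compound.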